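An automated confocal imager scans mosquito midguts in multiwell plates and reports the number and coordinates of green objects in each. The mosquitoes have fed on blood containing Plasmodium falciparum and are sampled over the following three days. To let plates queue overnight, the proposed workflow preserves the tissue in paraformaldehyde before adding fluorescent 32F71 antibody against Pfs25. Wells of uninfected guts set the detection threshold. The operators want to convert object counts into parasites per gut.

A parasite becomes a counted object only if the antibody binds it after preparation. With N parasites, detection probability p and background b, the expected count is

C = pN + b.

Uninfected guts have N = 0, so they measure b and reveal nothing about p. For 32F71 on paraformaldehyde-fixed ookinetes, p appears to be near zero. Then C is about b however heavy the infection, and no rescaling can recover N. An altered epitope is the probable but unproven reason, and fixed oocysts cannot be presumed to stain.

To check, split known positive material equally and calculate relative detection as (fixed count − fixed background)/(unfixed count − unfixed background).

The remedy is a preparation that keeps p high. Image early oocysts promptly, within containment, on intact guts stained unfixed at 56–62 hours. Count bloodmeal stages in air-dried smears fixed for two minutes in ice-cold acetone. Obtain coordinates of invading ookinetes from Giemsa-stained serial sections at 28–32 hours, or validate another stain. Finally, abundant day 10 oocysts in siblings of apparently empty mosquitoes show that p was low.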